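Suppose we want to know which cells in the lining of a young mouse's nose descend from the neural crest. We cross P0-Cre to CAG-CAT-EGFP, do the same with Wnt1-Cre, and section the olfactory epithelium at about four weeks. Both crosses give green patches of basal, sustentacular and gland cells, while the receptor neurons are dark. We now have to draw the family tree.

A hasty tree would exclude the neurons, yet P0-Cre with ROSA26-lacZ labels some of them. Our two crosses share one reporter, so they share its blind spots. Vary the reporter as well as the driver, choosing a different locus and promoter. Then trust a negative only after two controls: an early ubiquitous Cre must label nearly all those neurons at four weeks, and a Cre acting at your driver's stage must recombine the reporter efficiently. Results differ between laboratories, so compare the reporters in your own mice.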